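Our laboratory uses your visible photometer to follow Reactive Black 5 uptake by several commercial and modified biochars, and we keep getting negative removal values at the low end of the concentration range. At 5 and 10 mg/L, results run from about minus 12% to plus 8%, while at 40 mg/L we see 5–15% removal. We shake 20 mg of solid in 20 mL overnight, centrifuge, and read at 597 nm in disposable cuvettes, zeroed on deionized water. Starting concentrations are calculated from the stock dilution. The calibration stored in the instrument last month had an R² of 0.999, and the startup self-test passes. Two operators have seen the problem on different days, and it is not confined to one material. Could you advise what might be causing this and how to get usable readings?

The likeliest cause is fine particles or colored leachate from the biochar, which a water zero does not correct for. At 5 mg/L, the dye's absorbance is only about 0.1 to 0.15 in a 1 cm cuvette, so an extra 0.015 can produce minus 12% removal. Your uptake is also low, making it easy to mask.

The quickest check is to shake and centrifuge biochar without dye, alongside dye without biochar, and read both at 597 nm. Then work through these causes:

1. If the biochar-only blank absorbs, you have background interference. A reading at 750 to 800 nm, where the dye barely absorbs, points to particles. Centrifuge harder or use a 0.45 µm filter, first checking with a standard that it does not retain dye. Subtract a matching blank for each material, and prewash any that leach heavily.

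2. If the dye-only control differs from its calculated concentration, your starting value is biased. A high R² does not show that last month's calibration fits today's stock. Run fresh standards, cap tubes tightly against evaporation, and calculate removal against the measured control.

3. If both controls look right but replicates scatter, check the cuvettes, since disposables can differ by several thousandths in absorbance. Use the same one in the same orientation for zero and sample, rinsing between readings.

For the next run, use triplicates and try 100 to 200 mg of solid per 20 mL, aiming for 20 to 80% removal, with blanks at the same dose. Record the final pH, because many biochars make water alkaline, which suppresses uptake of this anionic dye. Compare materials at a common pH.

If the corrected decrease is still less than about three standard deviations of the blanks, report uptake as below detection. That is a plausible result for such a large dye on biochar.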